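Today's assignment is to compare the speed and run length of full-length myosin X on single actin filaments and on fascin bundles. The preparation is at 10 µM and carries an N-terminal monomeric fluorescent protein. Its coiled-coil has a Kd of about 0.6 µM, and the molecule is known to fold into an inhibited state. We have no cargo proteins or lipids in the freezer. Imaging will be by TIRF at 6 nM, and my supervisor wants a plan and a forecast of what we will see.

My forecast is enough runs to analyze, provided I dilute at the last moment.

At equilibrium, free monomer is M = (Kd/4)(√(1 + 8C/Kd) − 1), where C counts all chains, and the dimeric fraction is 1 − M/C. That comes to 84% in the stock and about 2% at 6 nM. It would be easy to stop there and predict empty movies. However, the diluted sample starts with the stock's dimers and loses them as f(t) ≈ 0.02 + 0.82 exp(−k_off·t). I do not know k_off, and borrowing a generic on-rate will not pin it down. Nor does autoinhibition mean that every molecule is off. Freshly diluted myosin X has enough active dimers without cargo or lipid.

My plan is as follows.

1. I will confirm that the tag is strictly monomeric. It is already well away from the tail.
2. I will leave the stock at 10 µM and make no intermediate working solution.
3. I will have the actin attached and the microscope focused at 30 °C, with buffer containing 50 mM KCl and 1 mM ATP ready.
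4. Only then will I dilute to 6 nM and load immediately, starting from stock for each chamber. This step matters most.
5. I will record at 5–10 frames per second for a few minutes, since runs should last around three seconds on either track. If we want steps, I will drop ATP to about 2 µM.
6. I will plot runs per actin length per minute against time since dilution, moving to unbleached fields, to find my usable window.
7. I will also load a sample that has sat diluted. A lower count would support carryover of dimers.

That last check is worthwhile because the actual dimer fraction and lifetime are unmeasured. Slow dissociation is only the likely explanation. For now, I see no reason to clone a forced dimer.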